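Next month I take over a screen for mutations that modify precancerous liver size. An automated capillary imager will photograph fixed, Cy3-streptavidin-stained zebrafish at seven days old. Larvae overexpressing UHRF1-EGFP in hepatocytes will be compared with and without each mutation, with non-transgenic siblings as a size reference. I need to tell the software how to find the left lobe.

A Cy3 mask could reject my transgenics wholesale. Their staining can disappear by day seven while siblings stay bright, most plausibly because the hepatocytes are shedding specialised functions. EGFP persists and gives similar areas on day five, so I'll mask every transgenic on green, keeping modifier comparisons within one label, and reserve red for siblings.

Green might still leave out abnormal tissue at the endpoint. I'll add a nuclear counterstain, log unstained livers, and compare both masks with anatomy on days five and seven. If neither fits, I'll rank mutations using anatomical outlines for all groups.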